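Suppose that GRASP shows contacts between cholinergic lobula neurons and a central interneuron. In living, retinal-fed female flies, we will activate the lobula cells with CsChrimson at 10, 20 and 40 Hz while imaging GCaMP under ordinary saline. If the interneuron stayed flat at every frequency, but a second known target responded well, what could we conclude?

The positive control vouches for the sender, while the measurement comes from a receiver with other inputs of its own. A receiver that weighs excitation against suppression can look the same whether a signal is cancelled or never arrives. In this brain, inhibition could silence the interneuron at all three frequencies and spare the second target. Calling the contact nonfunctional might thus discard a real pathway.

The result is inconclusive, and the next step is to lift inhibition. Apply 150 µM picrotoxin with 50 µM CGP54626 for 15 minutes, then repeat the stimulation in the drugs, imaging dendrites at the contact. Test 300 µM picrotoxin as well. Since the treatment releases spontaneous activity, give it also to flies lacking the CsChrimson driver. A stimulus-locked response found only in the experimental flies would support a suppressed pathway, though not necessarily a monosynaptic one.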